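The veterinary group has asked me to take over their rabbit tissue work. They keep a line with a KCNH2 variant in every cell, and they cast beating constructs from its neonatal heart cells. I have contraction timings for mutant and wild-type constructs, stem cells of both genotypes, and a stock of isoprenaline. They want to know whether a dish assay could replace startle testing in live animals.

Startle reaches the heart through nerves, and these rabbits carry the variant there too. If it makes their sympathetic neurons hyperactive, as it can in human cells, my isoprenaline would skip the trigger. It might even tidy up the rhythm and falsely reassure us.

My priority is therefore to derive mutant sympathetic organoids, check PHOX2B, TH and DBH, and let them grow into the muscle for about six weeks. Alongside matched mutant and wild-type pairs, I should put mutant neurons on normal muscle to see whether they suffice.

On recording day, I will collect a baseline, cover cholinergic effects with 100 nM atropine, and deliver 30 µM nicotine. My readout is the change in interval standard deviation within the first 30 seconds, checked by eye for premature beats. Sister constructs get 1 µM isoprenaline. If 1 µM propranolol fails to protect, I must not dismiss the nerves.

These conditions come from limited human tissue work. Before trusting them in rabbit, I need nicotine to accelerate innervated wild-type constructs and leave nerve-free ones unchanged.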